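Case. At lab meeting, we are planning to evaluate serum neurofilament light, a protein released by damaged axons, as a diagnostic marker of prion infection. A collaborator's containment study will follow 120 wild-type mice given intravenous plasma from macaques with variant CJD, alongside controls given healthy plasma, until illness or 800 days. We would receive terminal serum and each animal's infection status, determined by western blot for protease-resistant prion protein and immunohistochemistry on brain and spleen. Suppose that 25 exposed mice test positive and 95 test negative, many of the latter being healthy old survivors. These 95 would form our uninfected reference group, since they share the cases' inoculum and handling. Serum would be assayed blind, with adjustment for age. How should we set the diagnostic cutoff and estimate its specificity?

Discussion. Specificity requires animals known to be uninfected, so the question is whether 95 negative results establish that. Shared handling and blind assay protect against technical bias, but all 95 received potentially infectious plasma.

Plasma carries little infectivity, and both the intravenous route and the species barrier slow transmission. If infections arise independently, 25 positives among 120 imply only about 0.23 detectable infections per mouse. At such a limiting dose, incubation can approach the lifespan, so day 800 may arrive before deposits become detectable. Testing spleen helps, but only for agents that accumulate there.

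Silent infection might matter little if axons remained intact. However, only many of the negatives are healthy survivors, and the others presumably became ill. Some will have had ordinary diseases of ageing. It is also known of prions, rather than deducible from these counts, that passage between species can produce neurological disease with little or no detectable protease-resistant protein. Blotting and staining both depend on abnormal protein accumulating, so they could fail together while neurofilament correctly registers the damage.

If just ten of the 95 had such disease, a perfect marker would appear 89% specific. Worse, a cutoff at their 95th percentile permits only about five high values, so it would land among the diseased animals and sacrifice sensitivity. Age adjustment cannot repair this and could absorb late disease into the ageing curve. Keeping only healthy survivors would flatter specificity without establishing freedom from infection.

The healthy-plasma recipients share the injection and handling without the prion exposure, and they should be the reference group, including those culled for unrelated illness. Their sera should be requested across the relevant ages, with the cutoff set at their age-specific 95th percentile and specificity estimated by cross-validation. About 100 controls would give a margin of roughly four to five percentage points. The 25 positives then provide sensitivity for confirmed infection at termination. Hidden infection is a risk of unknown size, but it is clearly enough to justify reporting the 95 separately, by clinical state, as exposed animals of unresolved status.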